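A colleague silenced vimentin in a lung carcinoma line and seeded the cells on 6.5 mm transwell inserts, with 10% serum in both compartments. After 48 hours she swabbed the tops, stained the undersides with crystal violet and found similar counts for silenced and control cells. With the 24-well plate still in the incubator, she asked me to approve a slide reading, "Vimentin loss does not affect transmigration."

I told her that the slide had to wait until she had examined that plate. During long incubations in serum, cells can cross and then fall off, and losing vimentin may loosen their hold. Extra crossing could therefore leave her stain unchanged.

She should pellet the lower medium and count viable floaters, then fix each floor with 70% ethanol, rinse gently twice with PBS and count about eight random fields at 100×. Field means become totals when multiplied by surface area over field area, using 1.9 cm² for the floor and 0.33 cm² for the membrane. Skipping this scaling would underweight the floor about sixfold. Her slide should show underside cells, floor plus floating cells, and their sum.

If the silenced wells hold more fallen cells, more have accumulated beyond the membrane despite the matching stains. Before crediting that to crossing, she should check viability and repeat with a nonlethal, division-blocking dose of mitomycin C. For now, she can say only that similar numbers remained attached underneath.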